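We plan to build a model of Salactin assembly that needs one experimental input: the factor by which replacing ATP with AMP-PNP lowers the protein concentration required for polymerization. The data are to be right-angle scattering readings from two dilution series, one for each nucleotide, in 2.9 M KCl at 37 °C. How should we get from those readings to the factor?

The factor is a ratio of critical concentrations, R = Cc(ATP)/Cc(AMP-PNP), so begin with how each enters the data.

At total protein concentration C, the amount assembled is approximately zero below Cc and C − Cc above it. Where the optical response is linear, the reading above the threshold is

I = B + k(C − Cc),

with B the background and k the signal per unit of assembled protein. The threshold can be located only if the signal rises measurably. Salactin in 2.9 M KCl pellets with ATP, yet can give no such rise in plain buffer, leaving R without a numerator. With PEG 8000 present, it scatters, and the thresholds lie close to those from PEG-free pelleting. That dictates the procedure.

1. Exchange the protein into ATP-free buffer with 2.9 M KCl, and establish C by BCA assay, because Salactin lacks tryptophan.
2. Prepare an ATP series around 1 µM and an AMP-PNP series extending severalfold lower. Include 17.6% PEG 8000 throughout, with 3 mM MgATP or 2 mM MgAMP-PNP.
3. Incubate for three hours at 37 °C and measure at 90° and 315 nm.
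4. Obtain B from protein-free mixtures with the same PEG and KCl, and confirm that matched ADP controls stay flat.
5. Fit each rising branch as I − B = kC + a. Then Cc = −a/k.
6. Obtain reference thresholds without PEG, using 2.5 mM of either magnesium nucleotide. Incubate for three hours and pellet at 436,000 × g for 30 minutes, both at 37 °C.

Finally, consider how the difference between assays carries into R. Scattering reads about 0.1 µM lower, a small share of the ATP value but around a third of the AMP-PNP value. If pelleting gave 1.0 and 0.3 µM, R would be 3.3, while scattering values of 0.9 and 0.2 µM would give 4.5.

Calculate each ratio within a single assay, report both as apparent, and run the model across that range.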